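Dear student,

A hemolysis test is meant to tell us whether a material bursts red blood cells. Reactive bone ceramics can pass at one hour yet destroy many cells over a day, possibly through the ions they release or a rising pH. Whenever an effect builds gradually, a short test can report it as absent. Now consider your plan.

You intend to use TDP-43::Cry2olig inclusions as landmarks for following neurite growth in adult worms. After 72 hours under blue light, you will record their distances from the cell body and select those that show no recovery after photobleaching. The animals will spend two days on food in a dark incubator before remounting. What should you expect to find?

You too are forecasting days from a brief look. Photobleaching is your one-hour blood test, and the gradual effect it could miss is material leaving the inclusions. You may well find few landmarks, and lose every paired measurement.

These inclusions can still be immobile six hours into darkness, yet dissolve at about twelve, so by your second session the fluorescence may be mainly nuclear. Labs haven't all found the same thing, so check yours. Count inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours, continuing to 48 if they persist. Place both imaging sessions within the period when nearly all survive, provisionally the first six hours.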